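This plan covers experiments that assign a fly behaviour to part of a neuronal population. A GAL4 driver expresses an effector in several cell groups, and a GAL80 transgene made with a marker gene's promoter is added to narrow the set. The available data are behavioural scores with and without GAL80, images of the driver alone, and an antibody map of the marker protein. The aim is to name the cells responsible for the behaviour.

The usual analysis subtracts every marker-positive cell from the driver's pattern, which can overstate what was removed. GAL80 must bind GAL4 to inhibit it, so strongly driven cells can stay active despite containing the marker. We will therefore image a reporter in the exact genotype, at the same GAL80 copy number, beside siblings without GAL80. We will co-stain for cell identity and score projections as well as cell bodies. An effect abolished by GAL80 will point to the cells seen to go dark. A surviving effect may come from any cell still labelled, including marker-positive ones.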